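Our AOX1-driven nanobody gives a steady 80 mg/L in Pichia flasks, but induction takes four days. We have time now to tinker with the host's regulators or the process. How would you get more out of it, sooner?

I'd start with more biomass at induction, since that's the quickest gain. Grow in BMGY, resuspend in BMMY at an OD600 of 20 to 40, and use baffled flasks filled to 10%. Compare 0.5% and 1% methanol twice daily at 25 and 28 °C (less methanol for MutS), sampling daily to see whether you can harvest by 48 hours.

Meanwhile, screen multicopy clones and try moderate MIT1 overexpression to strengthen AOX1 transcription, checking several transformants in case too much impairs growth. Add an extra copy under its own promoter, since swapping the native, methanol-induced promoter for GAP can leave less Mit1 during induction. Blot both pellet and supernatant first: if nanobody accumulates inside, try PDI1 or spliced HAC1 instead.

If you have a fermenter, glycerol fed-batch followed by controlled methanol feeding will probably give the largest gain, because dense flasks soon run short of oxygen.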